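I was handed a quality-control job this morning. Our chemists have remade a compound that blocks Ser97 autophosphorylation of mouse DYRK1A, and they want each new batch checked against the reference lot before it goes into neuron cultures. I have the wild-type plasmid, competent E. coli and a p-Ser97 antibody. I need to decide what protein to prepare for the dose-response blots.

I need kinase that starts low in p-Ser97 and gains it with ATP. Since that happens during folding, stripping mature protein won't help me. Cold-expressed wild type won't respond either, apparently because it lacks prior activation-loop phosphorylation. I'll mimic that step with Y319E, keeping Y319D as a backup, and express at 6 °C for 24 hours to hold Ser97 back. I'll leave Tyr321 alone, as acidic substitutions there cause aggregation. After purifying cold without phosphatase, I'll compare lanes with and without ATP before testing any batch.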